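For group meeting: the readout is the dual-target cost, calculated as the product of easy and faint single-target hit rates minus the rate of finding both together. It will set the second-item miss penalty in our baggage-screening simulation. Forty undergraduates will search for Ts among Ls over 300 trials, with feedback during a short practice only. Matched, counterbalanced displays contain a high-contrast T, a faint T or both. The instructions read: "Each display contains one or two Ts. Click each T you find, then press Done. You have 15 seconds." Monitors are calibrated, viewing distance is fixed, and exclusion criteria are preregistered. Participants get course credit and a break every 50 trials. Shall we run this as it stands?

Your formula asks whether finding both Ts is rarer than expected if each were found independently, so it depends on the single-target rates being a fair baseline. Matching and counterbalancing take care of display differences, calibration keeps contrast consistent, and the breaks and counterbalancing should stop fatigue from favouring one condition. The 15-second limit could cut off some second searches, although time spent on the first item is reasonably part of the cost in a timed screening task.

That leaves the decision to stop searching. Your instructions promise at least one T, and every display confirms it. On a faint-only trial, someone who has found nothing knows that a target remains, so they have good reason to continue until they find it or time runs out. On a dual trial, someone who has found the easy T knows that the display may now be finished, and can reasonably press Done. The faint T is thus sought under a guarantee in the baseline, but usually without one in the dual condition.

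This could matter a good deal. Suppose, for illustration, that the easy T is found 95% of the time, and the faint one 90% of the time under the guarantee but 70% whenever its presence is uncertain. You would calculate 0.95 × 0.90 minus 0.95 × 0.70, a cost of 19 percentage points, even if finding the first T did nothing except remove the guarantee.

Stopping early after a find is certainly part of what you want to model. However, a baggage screener who has found nothing can also stop, because the bag may be clear. Your design removes that option, so I would expect it to inflate the penalty, and these data would offer no clean way to subtract the excess.

I would therefore change the design before running it. Mix in a substantial share of matched target-absent displays, say half, in both the practice and the main task, and change the instruction to "Each display contains zero, one or two Ts." That still leaves 50 trials per target condition per person, or 2,000 across the group, from which to calculate the cost as you planned.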